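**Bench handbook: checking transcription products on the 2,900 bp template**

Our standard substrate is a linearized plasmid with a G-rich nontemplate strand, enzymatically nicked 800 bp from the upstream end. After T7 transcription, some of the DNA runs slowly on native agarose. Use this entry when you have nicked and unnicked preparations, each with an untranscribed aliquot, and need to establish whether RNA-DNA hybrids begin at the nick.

1. Digest with RNase H and S1 simultaneously, expecting increased cleavage. The displaced flap often self-pairs, so RNA removal can expose the template instead of restoring duplex.
2. Keep S1 low enough to spare nicked, untranscribed DNA, because it also cuts opposite nicks.
3. Look for an 800 bp band and a smear near 1,900 to 2,000 bp, because gaps extend roughly 100 to 200 nucleotides downstream.
4. Run every preparation with neither, either and both enzymes. Evidence covers only one region, so confirm that strong cleavage needs nicking, transcription and both enzymes.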